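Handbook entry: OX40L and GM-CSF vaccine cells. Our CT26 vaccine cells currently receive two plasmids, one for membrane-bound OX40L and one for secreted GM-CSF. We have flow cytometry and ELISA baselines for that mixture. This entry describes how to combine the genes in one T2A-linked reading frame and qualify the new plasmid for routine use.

Most people would start with GM-CSF in front, to spare OX40L's binding end the T2A remnant. However, a type II ligand placed behind a secreted protein can all but vanish from the surface.

1. **Default to OX40L first, straight after the Kozak sequence.** Securing display takes priority over a native C-terminus.
2. **Keep its signal anchor and add no signal peptide.** The anchor already directs membrane insertion.
3. **Replace its stop codon with T2A, followed by GM-CSF with its signal peptide and stop codon.** The cytokine needs its own targeting signal.
4. **Build the reverse order too.** The default rests on limited evidence from 4-1BBL and IL-12, so this pair needs checking.
5. **Compare both with the mixture at equal total DNA.** This keeps the transfection load constant.
6. **Run intact-cell flow and supernatant ELISA at about 48 hours.** Normal secretion can conceal absent ligand, so reject any order missing either product.
7. **Check activity in immune-cell co-culture.** Expression does not guarantee potency. If activity is poor, blot for uncleaved protein before deciding anything.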